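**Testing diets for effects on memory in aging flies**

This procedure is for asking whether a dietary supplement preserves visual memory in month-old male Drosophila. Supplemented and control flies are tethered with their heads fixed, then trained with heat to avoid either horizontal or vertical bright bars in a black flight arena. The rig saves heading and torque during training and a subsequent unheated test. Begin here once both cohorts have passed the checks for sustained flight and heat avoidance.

1. Start with the bars centered 20° above the eye's equator, at 0.364 times the arena radius above the eye. On black, patterns at or below eye level can leave almost no memory, which could be mistaken for aging and hide a dietary benefit. Normal discrimination and heat avoidance do not rule this out.
2. Level every head under a scaled eyepiece, with the clamp in its rig orientation. Upward pitch subtracts from frontal retinal elevation, so uneven mounting could imitate a diet effect.
3. Pilot −20° to +30° in 10° steps, using separate control males. The starting angle comes from young females of one strain, and its advantage for orientation is uncertain.
4. Score the unheated test as (safe time − punished time)/total time, and compare elevations with a Kruskal-Wallis test. Training scores cannot guide this choice because escaping heat requires no memory.
5. Confirm the best elevation in fresh controls, since the highest pilot score may be partly luck.
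6. Test both diets at that elevation so that geometry cannot explain a difference.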